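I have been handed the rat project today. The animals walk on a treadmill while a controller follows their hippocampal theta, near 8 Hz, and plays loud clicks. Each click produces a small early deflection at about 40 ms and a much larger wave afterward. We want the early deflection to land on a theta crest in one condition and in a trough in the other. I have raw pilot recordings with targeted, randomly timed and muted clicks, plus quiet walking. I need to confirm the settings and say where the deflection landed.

My first impulse is to filter forward and backward and take the Hilbert angle. But that mixes in a few hundred milliseconds from either side, so my estimate at 40 ms would contain the big later wave. Both conditions share that wave. They could look opposite at the click and only a few tens of degrees apart at the deflection, and I would blame a controller that was working. Good onset phases would not protect me, because an opposing response can shrink the filtered rhythm for a while before suddenly turning it.

So each estimate must use only samples up to the moment it describes. These are my steps.

1. I will get each rat's frequency f from its quiet-walking spectrum with the 1/f trend removed, and its latency L, in seconds, from the random clicks.
2. With crests at 0°, the onset target should be (desired phase − 360° × f × L) modulo 360°.
3. I will cut raw windows ending at onset and at L and apply the endpoint-corrected Hilbert transform. That means taking the Fourier transform, zeroing negative frequencies, doubling positive ones, multiplying by the complex response of a causal 0.75f to 1.25f band-pass, inverting, and reading the last sample's angle.
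4. I will score the controller at onset by averaging exp(i × (measured − target)), in radians. The angle is bias and the length is consistency. Both will look too good if the controller uses the same algorithm.
5. I will report the causal phases at L, which should be nearly opposite.

Leakage is only the probable explanation for such convergence in human alpha, so I need to check it in rats. I will plot both estimates over time, looking for an amplitude dip and phase swing in one condition. Then I will add the average random-click response to the muted trials and rerun both. Zero-phase convergence there would require no reset.

Finally, causal filters lag. My result will show where theta was heading, without proving that the click left it alone.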